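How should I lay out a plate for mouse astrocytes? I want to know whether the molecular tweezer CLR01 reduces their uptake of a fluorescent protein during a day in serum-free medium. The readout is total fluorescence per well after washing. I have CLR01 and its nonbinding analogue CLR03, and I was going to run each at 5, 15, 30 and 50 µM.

First find out how much CLR03 your astrocytes tolerate, because this control can be more toxic than the tweezer. In serum-free human fibroblasts, it can lower 24-hour viability above 16.7 µM, while CLR01 is tolerated at 50 µM. Losing control cells would dim those wells and hide real inhibition.

That limit is thinly supported and may differ in astrocytes, so titrate both compounds under your conditions using MTT and nuclear counts. Pair equal doses wherever both retain 90% of vehicle viability. Compare higher tolerated CLR01 doses with vehicle, and describe their specificity as untested.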